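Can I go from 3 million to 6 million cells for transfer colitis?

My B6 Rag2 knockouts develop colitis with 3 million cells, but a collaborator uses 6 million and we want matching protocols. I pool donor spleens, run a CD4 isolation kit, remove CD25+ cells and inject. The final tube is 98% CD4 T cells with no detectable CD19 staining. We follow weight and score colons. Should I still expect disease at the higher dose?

Best answer: Yes, go ahead with 6 million.

Doubling can backfire when the inoculum is CD25-depleted whole spleen. About 40 million of those cells supply roughly 6 million conventional CD4 cells, plenty of B cells, and a few Foxp3+ cells that escape depletion because they lack CD25. Together, these can rebuild a regulatory T cell population and keep the colon healthy, even though half the dose causes severe disease.

Your CD4 isolation takes out the B cells, and Rag2 knockouts make none of their own. Without B cells, converted regulatory cells do not accumulate enough to protect. Purified CD4 transfers remain colitogenic at 6–10 million cells, so your ordinary expectation holds and you need no extra depletion.

Count viable cells, confirm purity on each preparation, and inject as you normally do. Run a few mice at your old dose alongside the first cohort to learn the timing in your facility. Keep your usual weighing schedule, humane endpoints and colon scoring, and be ready for similar or somewhat earlier onset.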